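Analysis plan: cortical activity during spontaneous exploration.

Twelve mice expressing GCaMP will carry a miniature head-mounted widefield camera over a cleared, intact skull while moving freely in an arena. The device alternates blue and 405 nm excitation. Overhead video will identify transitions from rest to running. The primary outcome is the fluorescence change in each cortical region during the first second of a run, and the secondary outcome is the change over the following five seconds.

Both outcomes will be judged against GFP-only mice with matching expression, surgery, cameras and running speeds. Hemodynamics can brighten transcranial images abruptly and then darken them without any indicator, and violet referencing cannot be presumed to cancel this.

After identical processing, we will calculate GCaMP minus GFP ΔF/F per region and window, bootstrapping mice and then runs. Only clear differences will count as calcium activity. A subset of each group will receive glass windows, which should suppress mainly the early artifact and spare the late one. Because prior evidence is slight, the GFP animals will test that expectation.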